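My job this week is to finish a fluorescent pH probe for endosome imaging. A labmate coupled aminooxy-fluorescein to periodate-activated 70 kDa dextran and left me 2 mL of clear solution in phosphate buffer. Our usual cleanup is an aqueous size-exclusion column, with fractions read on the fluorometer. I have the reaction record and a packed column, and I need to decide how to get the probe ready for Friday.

The coupling chemistry makes me think of labeled agarose, where the gel can retain unreacted dye through weeks of water washing. Clean washes prove little there. Non-crosslinked agarose calls for dissolution in DMSO, precipitation and an overnight soak in acetone, followed by a photobleaching check that the dye in the recast gel is immobile.

My polymer, though, is dextran in solution. There is no gel for the dye to escape from, and the conjugate is over a hundred times heavier than the free label. The usual column suits that separation. Looking for zero recovery after bleaching would also make no sense, because properly labeled dextran diffuses too.

I will equilibrate the column with phosphate buffer, load within its rated sample volume and collect fractions away from light. The conjugate will elute first and the small dye later. I will pool the early peak, leaving out any overlapping fractions, and rerun it if the peaks are poorly separated. Then I will calibrate its fluorescence against buffers of known pH and hand it over.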